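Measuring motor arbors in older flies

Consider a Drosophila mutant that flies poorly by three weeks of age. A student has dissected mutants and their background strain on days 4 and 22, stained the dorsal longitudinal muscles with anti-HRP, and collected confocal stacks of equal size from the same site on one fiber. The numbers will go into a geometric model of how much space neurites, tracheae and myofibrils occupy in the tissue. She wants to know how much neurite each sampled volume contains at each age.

Anti-HRP labels neuronal membrane whether or not that membrane bears intact synapses. This causes trouble when length stands in for synaptic health, because aging arbors can hold steady or grow while their boutons lose Synapsin and dPak. The student's model, however, needs only the physical extent of the neurites, and a branch occupies space whatever the state of its synapses. Ordinary tracing is therefore correct. She should trace every labeled branch, sum the lengths, divide by the stack volume, and report the mean and spread across animals for each genotype and age.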